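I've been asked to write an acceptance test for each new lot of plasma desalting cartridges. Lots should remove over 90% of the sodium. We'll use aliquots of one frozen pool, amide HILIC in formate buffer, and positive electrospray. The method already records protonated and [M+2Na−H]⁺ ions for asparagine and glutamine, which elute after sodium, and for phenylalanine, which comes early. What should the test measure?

Differences between donors won't trouble me, since every aliquot comes from one pool.

The adducts look like handy sodium gauges, but the substance I'd be gauging also interferes with the measurement. In such cases, having less can yield more signal. Extracts of sheep nasal swabs can turn PCR-positive on dilution, because the inhibitors are thinned along with the target.

A good cartridge would similarly cut an ingredient of my ion while freeing the spray to work. If I demanded smaller adducts, I might fail the best lots.

The direction has to be known for each compound. With over 90% of sodium gone, late, polar amino acids can show larger [M+2Na−H]⁺ areas, probably because ionisation recovers while enough sodium remains to bind them. Only early, less polar ones such as phenylalanine decline. So I'll integrate the sodium formate cluster at m/z 226.95 in desalted and matched precipitated-only extracts, and require a fall of over 90% in that signal. I'll log protonated and adduct areas separately, and won't reject a lot because the asparagine or glutamine adduct grows.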